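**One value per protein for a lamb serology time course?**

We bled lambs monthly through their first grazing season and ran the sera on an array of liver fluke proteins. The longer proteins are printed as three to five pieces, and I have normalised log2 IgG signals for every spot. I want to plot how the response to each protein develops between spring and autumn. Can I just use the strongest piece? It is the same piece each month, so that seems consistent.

**Best answer**

A piece that starts high, perhaps saturated, can win every month while hiding rises in the others, so that consistency is no safeguard.

Within each lamb, correlate every pair of a protein's pieces across months, then average over pairs and lambs. Plot the pieces, especially for bright proteins that correlate no better than background ones. If the strongest stays level while others climb, average all their log signals, strongest included. Keep the maximum where just one unsaturated piece responds.

Evidence for this masking is limited, so let your fluke plots decide.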